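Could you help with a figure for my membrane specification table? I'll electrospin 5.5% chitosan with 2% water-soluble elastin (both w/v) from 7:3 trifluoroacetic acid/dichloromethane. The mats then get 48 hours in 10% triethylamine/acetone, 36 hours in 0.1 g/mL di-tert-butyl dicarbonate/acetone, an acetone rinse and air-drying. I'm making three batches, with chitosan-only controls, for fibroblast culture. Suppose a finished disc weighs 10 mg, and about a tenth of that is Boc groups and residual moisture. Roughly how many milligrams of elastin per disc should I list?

The starting point is the ratio of nonvolatile solids. Elastin makes up 2 parts in 7.5, or 26.7% of the polymer. Subtracting 1 mg for Boc groups and moisture leaves 9 mg of polymer, which contains 2.4 mg of elastin if both components survive processing equally.

The main question is whether the long baths extract the elastin. Lowering the figure to 2.0 mg would require selective loss of roughly a fifth of it. However, water-soluble elastin is poorly soluble in acetone, a protein precipitant, and none of the listed steps uses water. Some small peptides could escape, but a loss that large is unlikely.

Retained trifluoroacetate could also inflate the disc weight, since the fibres are spun as a salt. The triethylamine bath converts it to an acetone-soluble salt, however, so little should remain after the subsequent bath and rinse.

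The table should list about 2.4 mg of elastin per 10 mg disc, or 24% by weight, labelled as nominal content calculated from the feed ratio. This describes the dry, as-made membrane. Uncrosslinked elastin can leach during aqueous sterilisation or culture, so any figure for the amount remaining with the fibroblasts would need a separate measurement.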